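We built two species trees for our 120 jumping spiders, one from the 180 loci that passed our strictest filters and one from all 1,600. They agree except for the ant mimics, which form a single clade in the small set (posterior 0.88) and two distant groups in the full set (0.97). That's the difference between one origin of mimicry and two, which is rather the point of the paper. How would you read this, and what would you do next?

I'd lean towards two groups, since 0.88 is weak support and strict filtering often discards useful signal. However, 1,600 loci can also amplify a bias, so I'd run three checks.

1. Build trees from 100 random sets of 180 loci. If the single clade appears often, sampling noise explains it. If rarely, find which filter produces it.
2. Compare per-locus likelihoods under both topologies. Inspect the most influential loci for paralogy, contamination and misalignment, then rerun without any faulty ones.
3. Examine quartet frequencies at the disputed branches. Similar minority frequencies fit incomplete lineage sorting, while lopsided ones suggest introgression or bias.

Then reconstruct ancestral states on both trees, because two groups could still reflect one origin followed by losses. If the split holds, lead with the full tree and report both.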